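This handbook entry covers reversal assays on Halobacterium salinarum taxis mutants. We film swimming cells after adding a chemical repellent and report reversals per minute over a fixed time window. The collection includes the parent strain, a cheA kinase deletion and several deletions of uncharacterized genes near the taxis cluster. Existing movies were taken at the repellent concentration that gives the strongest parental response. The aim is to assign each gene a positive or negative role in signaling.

1. Titrate every strain, including the kinase deletion, from zero through the parental plateau, sampling closely around half the plateau dose. One strong dose can mislead, because cells lacking an inhibitor may receive so much signal that they stop switching.

2. Plot the rates without forcing a saturating fit. A mutant that starts above the parent and falls below it may have lost a brake, so compare strains on both sides of the crossover.

3. Where reversals collapse, weaken the pathway by removing a nonessential amplifier, if one is known. Returning reversals support excess signal, whereas a cell short of signal should not recover.

4. Repeat with an activating receptor allele, if available, and no repellent. A collapse without the chemical cannot be due to its toxicity.

5. Check scored events in the movies, because a few tracking errors can blur the difference between rare switching and the null.

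This inversion occurs in Myxococcus FrzE receiver mutants, where over-signaling is inferred from genetics. In Halobacterium, treat it as a possibility that these steps test.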